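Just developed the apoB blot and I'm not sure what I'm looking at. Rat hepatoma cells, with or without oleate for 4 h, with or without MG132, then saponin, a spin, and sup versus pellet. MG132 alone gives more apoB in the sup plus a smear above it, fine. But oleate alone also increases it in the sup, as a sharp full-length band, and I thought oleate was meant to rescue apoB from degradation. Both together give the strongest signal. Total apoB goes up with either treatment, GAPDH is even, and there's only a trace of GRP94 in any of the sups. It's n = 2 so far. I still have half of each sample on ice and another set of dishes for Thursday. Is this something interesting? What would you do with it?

My bet is that the oleate band is rescued apoB on its way to secretion, turning up in your sup without ever having been cytosolic. Oleate promotes lipidation, giving more intact apoB, whereas MG132 preserves the ubiquitinated material that probably makes your smear. The two would add up, as you see.

The likeliest source is Golgi and secretory vesicles, either leaky or intact. Saponin attacks their cholesterol-rich membranes more readily than the ER, and small intact vesicles can stay in the sup after a benchtop spin. GRP94 largely stays in the ER, so its low level excludes neither. Next is secreted lipoprotein left on the cells or carried over from the medium. The interesting but less likely possibility is apoB associated with cytosolic lipid droplets, which would also escape your pellet.

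Today, run equal cell equivalents and calculate sup as a fraction of total. If oleate doesn't change that fraction, there may simply be more apoB. Probe for albumin or transferrin too, since their presence in the sup points to secretory contamination. Spin some of the remaining sup at 100,000 g for an hour and blot the top, middle and pellet, including perilipin 2 and the vesicle marker ERGIC-53. Pelleting suggests vesicles or aggregates, but floating could mean either droplets or VLDL. Also treat some unspun sup with proteinase K, about 50 µg/ml for 30 minutes on ice, with and without Triton, provided it has no inhibitors that block the enzyme. A band that survives until you add Triton is inside vesicles. Digestion without Triton won't prove it was cytosolic, because leaked apoB would be digested too. Freeze the rest in sample buffer, as apoB degrades easily.

On Thursday, repeat the four conditions with matched BSA controls, save the medium, and wash with cold PBS containing heparin to remove surface lipoprotein. Include a no-detergent control to reveal carryover. If dishes allow, compare saponin with gentle detergent-free homogenization, then run the same protease test on that homogenate. Lumenal apoB should be protected until you add Triton.

If the oleate band tracks albumin and is protected, it's ordinary rescue. If it's exposed while albumin stays protected, I'd pursue it, starting with costaining for apoB and droplets.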